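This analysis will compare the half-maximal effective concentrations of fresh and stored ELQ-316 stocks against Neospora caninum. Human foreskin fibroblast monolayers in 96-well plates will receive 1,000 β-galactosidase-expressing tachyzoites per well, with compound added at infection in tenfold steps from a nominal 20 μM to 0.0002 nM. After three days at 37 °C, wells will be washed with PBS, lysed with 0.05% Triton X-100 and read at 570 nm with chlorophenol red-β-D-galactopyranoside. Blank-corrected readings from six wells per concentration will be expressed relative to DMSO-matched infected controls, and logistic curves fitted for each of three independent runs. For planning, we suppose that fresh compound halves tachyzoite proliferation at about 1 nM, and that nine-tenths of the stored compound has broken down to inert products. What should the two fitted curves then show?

If nine-tenths of the stored compound is inert, each stored-stock well receives one-tenth of its nominal dose. That is exactly one dilution step, so a stored well at 20 nM should behave like a fresh well at 2 nM. I then want to know whether anything else separates the two series.

My first thought is host damage, since dying or detached fibroblasts would support fewer parasites and lower the β-galactosidase signal. DMSO-matched controls cancel the solvent's effect, but they would not cancel toxicity from ELQ-316 itself. To move the midpoint, though, the compound would have to injure fibroblasts at around 1 nM of active drug. ELQ-316 strongly favours the parasite's cytochrome bc1 over the human complex, so I would expect any host effect only at micromolar levels, where parasite signal is already at its floor. Poor solubility near 20 μM would affect that same plateau, and the breakdown products are inert by assumption.

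I also wonder whether tenfold spacing is too coarse. Only about two points will fall on each slope, which limits the precision of each EC50. However, a shift of one whole step means that both curves are sampled at equivalent positions, so any interpolation bias should largely cancel in the ratio. With an illustrative Hill slope of one, fresh compound would give roughly 83%, 33% and 5% of control at 0.2, 2 and 20 nM, and stored compound would give those values at 2, 20 and 200 nM. Both plateaus are well covered.

I therefore expect two parallel curves with the same top and bottom, the stored one lying one log unit to the right. The fitted EC50 should be about 1 nM for fresh stock and about 10 nM nominal for stored stock, correctly reflecting the tenfold loss of active compound.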